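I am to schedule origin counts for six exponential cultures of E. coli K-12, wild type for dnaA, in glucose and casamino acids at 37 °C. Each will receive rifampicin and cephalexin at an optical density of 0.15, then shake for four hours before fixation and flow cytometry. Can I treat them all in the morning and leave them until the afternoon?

Living cells will spend hours between the moment I care about and the measurement. Any process left running in such a gap replaces the starting state with a later one. To inflate my counts, that process would have to be the firing of new origins.

This can happen in chloramphenicol, which stops translation quickly but may let initiation continue, probably because transcription persists. Laboratories differ on this, so a chloramphenicol count is an upper bound to be checked against rifampicin.

My cultures, though, get rifampicin itself. It isn't proven to act instantly, but it is the better reference, and its known trouble with hyperactive or overproduced DnaA doesn't apply. The wait is there to let existing forks finish. I'll add 300 µg/ml rifampicin with 36 µg/ml cephalexin in the morning, fix four hours later, and average the chromosome numbers as usual.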